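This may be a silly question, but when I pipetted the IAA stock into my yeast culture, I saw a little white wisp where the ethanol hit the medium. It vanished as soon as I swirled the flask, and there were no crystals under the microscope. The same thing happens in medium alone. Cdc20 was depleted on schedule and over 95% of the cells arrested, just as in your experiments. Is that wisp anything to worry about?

No, the wisp is nothing to worry about. IAA is much less soluble in water than in ethanol, so a little can come out of solution where the concentrated stock first meets the medium, then redissolve as it disperses. Ethanol mixing with water also makes visible streaks by itself. Yours clears at once, leaves no crystals and gives over 95% arrest, so the cells are getting the dose they need.

Carry on as you are, swirling as you add the stock, and give your control the same volume of ethanol. You would only need to look into it if the cloudiness persisted after mixing or crystals appeared in the cold stock tube. In that case, bring the stock to room temperature and vortex until clear before pipetting.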